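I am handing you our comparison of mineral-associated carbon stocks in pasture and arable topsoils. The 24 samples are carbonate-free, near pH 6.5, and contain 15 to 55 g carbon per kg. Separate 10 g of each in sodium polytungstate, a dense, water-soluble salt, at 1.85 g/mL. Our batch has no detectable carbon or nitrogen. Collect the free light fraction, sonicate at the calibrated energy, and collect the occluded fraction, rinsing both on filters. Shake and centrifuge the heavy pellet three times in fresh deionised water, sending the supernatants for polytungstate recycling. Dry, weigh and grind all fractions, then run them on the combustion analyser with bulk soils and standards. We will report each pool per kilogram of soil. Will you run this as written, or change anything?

Leftover polytungstate is the first thing I would question, since three washes may leave some in the pellet. It would raise the fraction's mass and dilute its carbon, but you multiply those two numbers to get carbon per kilogram of soil, so the error cancels in a well-mixed sample. The salt brings no detectable carbon of its own, and there is no carbonate to be mistaken for organic matter. Sonication could move debris into the heavy pool, but you have calibrated the energy, so I see no reason to alter it.

That leaves what could escape from the pellet. By the washing stage, you have broken up the aggregates and soaked the clay in a concentrated sodium salt. The clay should stay flocculated while the salt is strong. Each change of deionised water then lowers the ionic strength, and sodium-rich clay at near-neutral pH tends to disperse. The finest particles may remain suspended after an ordinary spin, particularly in the second and third washes. They are typically rich in the very carbon you want to measure, and the protocol sends them for recycling, along with any carbon that has dissolved.

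Would that loss cancel between land uses? I cannot assume so, because pasture and arable soils may differ in both dispersibility and the carbon carried by their fine clay. Would you notice it? Mass recovery could look excellent, since a small mass of clay can hold considerable carbon and retained salt can replace its weight. Your bulk measurements would reveal a carbon deficit, but could not assign it to a pool once the liquids were gone.

I am fairly confident that some loss will occur, although its size depends on your clays and centrifuge. I will therefore run the separation with a change at the washing stage. I will keep each sample's supernatants, recover the suspended fines by high-speed centrifugation, and return them to its heavy fraction before drying. I will also measure dissolved carbon in the cleared washes and spent density solution, reporting it separately, before anything is recycled.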